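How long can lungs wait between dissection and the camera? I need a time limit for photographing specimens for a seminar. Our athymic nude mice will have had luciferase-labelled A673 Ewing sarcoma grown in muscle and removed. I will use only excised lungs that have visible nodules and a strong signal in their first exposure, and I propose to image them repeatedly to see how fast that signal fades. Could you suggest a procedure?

Start a timer at each luciferin injection, and keep the intervals to euthanasia and to the first exposure the same for every mouse. Light output changes with the supply of substrate and oxygen, so uneven timing would blur your curve.

Luminescence does mislead when darkness is taken to mean that a lung has no tumor. In BALB/c nudes with intramuscular A673, it misses microscopic metastases that stained sections reveal. That result differs between labs, which is why people counting affected mice should compare the two readouts in their own model. Every lung you use will already be glowing, however, and you are measuring the glow itself. An unseen deposit would not alter your answer.

Image each lung every two minutes for about half an hour, holding temperature, position and camera settings constant. Keep the tissue moist and avoid saturating the detector. Subtract background from a fixed region around the lung, and divide each reading by that lung's peak. Go ahead with imaging alone, and set your limit at the last time when all specimens still photograph clearly.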